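This method is for choosing construct boundaries when displaying a mammalian receptor ectodomain on yeast. Cloning the whole annotated extracellular region can cost much of the signal. In human CD19 fused after Aga2p, keeping the 13 largely hydrophobic membrane-proximal residues and the native signal peptide inside the fusion strongly lowers both flanking tag signals and nearly abolishes conformational antibody binding. The membrane-proximal stretch is harmful even on its own.

These segments probably impair folding as well as display. Their hydrophobicity might make the fusion aggregate inside the cell, but they could instead mainly reduce surface delivery through membrane association or cleavage. Trimming helps either way.

For CD19, remove both segments and display residues P20 to P278. For another target, take the cheap precaution of building versions with and without each suspect segment. Hydrophobic stretches outside the predicted fold are the first candidates to try removing, with exon junctions as possible cut points. Preserve structural cysteines and needed epitopes, since cutting too far can lose binding.

Compare the versions in three independent inductions, measuring both tags and conformational antibody binding. One workable procedure is to induce overnight at 20 °C in SG-CAA, then stain for 30 minutes at 4 °C with 10 nM anti-HA and the other reagents at 67 nM. Confirm that the antibody reports folding, for example by holding cells for 10 minutes on ice or at 45, 55, 65 or 75 °C, cooling them, and checking that heat lowers binding.

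Weak antibody binding alone does not indicate a boundary problem. Trimmed wild-type CD19 displays well, yet its antibody signal stays near background. It also aggregates when secreted from HEK293 cells, with or without the membrane-proximal stretch. These remaining defects come from the ectodomain's own limited stability and folding.

When tags are good but binding stays weak, randomly mutagenize the trimmed construct and sort for conformational binding relative to display. About three nucleotide changes per gene is one workable rate. For CD19, expect roughly tenfold or greater gains in binding signal and variants that yield soluble monomer. Check hits for monomer by size-exclusion chromatography.

The boundary effect is established for CD19 in this fusion orientation, so compare boundaries before investing in a library for another target or format. The full annotated ectodomain is right when its ends belong to the fold or a needed epitope, or when trimming improves nothing. By default, omit the native signal peptide, build trimmed and untrimmed versions together, and carry forward the one with the best conformational binding and display.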